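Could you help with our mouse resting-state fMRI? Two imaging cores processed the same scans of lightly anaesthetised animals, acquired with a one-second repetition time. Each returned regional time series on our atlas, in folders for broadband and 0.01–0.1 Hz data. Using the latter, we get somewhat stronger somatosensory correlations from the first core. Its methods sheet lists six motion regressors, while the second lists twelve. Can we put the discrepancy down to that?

Blaming the regressors now could credit them with the effect of a filter that one core never ran. Folder names record intentions, and even public releases get them wrong: ABIDE's NIAK series are the same whether labelled filtered or unfiltered.

For each mouse and core, subtract the broadband series from the band-passed series and take the largest absolute value. A zero tells you that the folders hold duplicates. To learn whether both copies are filtered or neither is, plot their power spectra. With your sampling, filtered data should be strongly attenuated between 0.1 and 0.5 Hz. Missing power below 0.01 Hz proves little, since drift removal also causes that.

Next, take verified broadband series from both cores and pass them through one filter yourself. Convert the somatosensory correlations with z = arctanh(r), and calculate each animal's gap between cores before and after this matching. The change estimates what any filter mismatch contributed. Measure it directly, because expectations from humans may not transfer to anaesthetised mice. If a gap remains, request a rerun that changes only the motion regressors.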